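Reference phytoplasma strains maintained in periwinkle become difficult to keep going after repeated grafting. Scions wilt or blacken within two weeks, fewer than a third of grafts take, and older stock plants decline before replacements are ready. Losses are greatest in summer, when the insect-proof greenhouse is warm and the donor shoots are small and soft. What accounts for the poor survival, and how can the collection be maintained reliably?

The likeliest cause is water loss from soft scions before the union forms, made worse by heat. Blackening suggests rot under wet covers, while shoots from declining donors take poorly in any season.

1. Graft earlier, using firm 3 to 5 cm shoots with clear but moderate symptoms, onto vigorous seedlings three to four months old.
2. Remove the large leaves, make a cleft or side graft with a clean blade, and bind it with Parafilm.
3. Bag and shade the plants at 22 to 25°C for seven to ten days, then ventilate gradually. If scions blacken, ventilate sooner and keep the foliage dry.
4. Keep three plants per strain at staggered ages, regrafting every three to four months and before summer. Retain donors until replacements test positive, usually after six to eight weeks.

To separate the causes, graft healthy and infected scions in both the greenhouse and a cool room. Greenhouse failures alone implicate heat, infected failures alone implicate the donors, and failure everywhere suggests technique or rot. Check declining stocks for root rot too.

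Test recipients even when the scion dies, because a brief union can transmit. For weak strains, try dodder transmission, and keep shoot cultures or duplicates at another laboratory, since frozen DNA cannot restore a lost strain.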